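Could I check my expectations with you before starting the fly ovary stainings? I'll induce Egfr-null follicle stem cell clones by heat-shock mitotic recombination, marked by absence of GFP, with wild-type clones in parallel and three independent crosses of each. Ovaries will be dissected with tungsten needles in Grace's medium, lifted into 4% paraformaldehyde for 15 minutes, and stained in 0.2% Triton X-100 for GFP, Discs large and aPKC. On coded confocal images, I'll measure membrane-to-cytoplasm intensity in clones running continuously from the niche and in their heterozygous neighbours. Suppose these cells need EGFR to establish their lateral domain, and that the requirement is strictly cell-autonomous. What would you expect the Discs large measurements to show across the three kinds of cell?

Your comparison relies on GFP-negative cells differing from their neighbours only in genotype. Follicle cells torn during dissection can lose both GFP and polarity proteins, mimicking mutant clones. That error wouldn't cancel perfectly against your controls, because false clones would form a larger share if true mutant clones were rarer. To change the result, though, damage would have to repeatedly produce unbroken patches running back to the niche. Needle injuries are usually local, and lifting the ovaries avoids pipetting shear, so I'd expect few to qualify. They would also show up as apparent polarity defects in your wild-type preparations.

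The neighbours also differ from wild-type clones in having just one working Egfr copy, but that normally supports an intact follicular epithelium, so they remain a fair reference.

I'd therefore expect Egfr-null cells to lose lateral Discs large enrichment, with membrane-to-cytoplasm ratios falling towards one. Heterozygous neighbours and wild-type clone cells should have similarly high ratios, and strict autonomy means that even neighbours touching the clone stay polarised. Compare matched stages and measure borders between cells of the same genotype, since a shared mutant-neighbour border contains two unresolved membranes and may read as intermediate.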